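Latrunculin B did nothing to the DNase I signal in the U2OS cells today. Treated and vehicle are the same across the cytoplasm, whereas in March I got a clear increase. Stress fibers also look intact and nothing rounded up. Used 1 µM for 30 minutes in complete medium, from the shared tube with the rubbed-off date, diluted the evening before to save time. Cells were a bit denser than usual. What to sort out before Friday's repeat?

My best bet is inactive latrunculin. Intact stress fibers and no rounding mean the treatment failed, so the DNase I stain can stay as it is.

1. I'll replace the undated stock with a fresh vial, dissolve it in dry DMSO at 5 to 10 mM, and freeze single-use aliquots at -20 °C.

2. I need to dilute it into warm medium just before use. Latrunculin B loses activity in serum, so the overnight wait could explain this even if the stock was fine.

3. I'll seed at March's density, although crowding alone is unlikely to abolish the response.

4. Before Friday, I'll compare vehicle with freshly diluted old and new stocks at 1 µM for 30 minutes, plus new stock at 5 µM, and stain with phalloidin. If both stocks work, the overnight dilution was to blame. If only the new one does, the shared tube goes.

If the response is still weak, I'll treat in serum-free medium with a matched vehicle, or switch to latrunculin A at 0.5 to 1 µM. On Friday I'll check for retraction by phase contrast, then fix straight away without drug-free washes, since the effect reverses quickly.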